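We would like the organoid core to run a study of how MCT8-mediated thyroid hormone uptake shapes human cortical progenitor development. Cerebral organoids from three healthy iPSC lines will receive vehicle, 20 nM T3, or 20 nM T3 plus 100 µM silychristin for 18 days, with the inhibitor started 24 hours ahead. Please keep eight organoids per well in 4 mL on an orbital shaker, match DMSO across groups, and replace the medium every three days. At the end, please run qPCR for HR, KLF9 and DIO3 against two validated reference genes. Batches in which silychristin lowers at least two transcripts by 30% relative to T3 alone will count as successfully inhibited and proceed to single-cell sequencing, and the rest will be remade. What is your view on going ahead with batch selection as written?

The rule assumes that blocking MCT8 must lower T3-responsive transcripts at day 18. All three genes respond to T3, pretreatment with 100 µM silychristin should inhibit the transporter, and matched DMSO and validated references address solvent and normalisation errors.

However, expression reflects intracellular T3, which depends on destruction as well as entry. T3 induces DIO3, which inactivates it, so reduced uptake can be partly offset by reduced breakdown. Other transporters may also admit enough hormone at 20 nM to sustain a near-maximal response.

Supply matters too. Each well receives 20 nM × 4 mL = 80 pmol, shared by eight organoids for three days. Uninhibited organoids might consume much of this between feeds, while inhibited ones preserve it and continue taking it up slowly. By harvest, effective inhibition could then give equal or even higher transcript levels. The extent of depletion is unknown, but nothing in the design excludes it, and shaking does not replenish hormone.

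Conversely, toxicity over 18 days could lower transcripts and earn a pass. Selecting on a downstream response would also favour large effects and could discard real differences between lines.

Batch selection should not go ahead as written. Inhibition should instead be established by a short labelled-T3 uptake assay, with and without silychristin, in sister organoids from each line. All batches meeting that check and ordinary viability criteria should be sequenced, with day-18 qPCR treated as an outcome. As one precaution, a pilot should measure medium T3 across a feeding interval after DIO3 induction, with feeding increased if the groups diverge.

Reduced uptake is expected with fairly high confidence, but a consistent 30% transcript reduction is doubtful enough that the present rule risks repeatedly remaking properly inhibited batches.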